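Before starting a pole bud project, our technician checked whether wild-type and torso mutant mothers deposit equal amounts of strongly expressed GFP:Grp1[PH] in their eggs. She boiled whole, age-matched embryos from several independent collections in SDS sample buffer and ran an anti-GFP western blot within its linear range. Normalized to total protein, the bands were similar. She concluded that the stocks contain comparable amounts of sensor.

Her conclusion is sound. This sensor misleads when its brightness at the poles is read as PIP3, because enrichment can persist or expand without Torso, possibly through binding to other lipids. That question calls for membrane-to-cytoplasm ratios in individual buds, timed to cycle 10 metaphase. Here, however, she dissolved whole embryos and asked only how much sensor protein they held. Where the protein sat, and which lipid it bound, have no bearing on a denaturing blot. Ordinary normalized band intensities answer her question, and she can report them as they are.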